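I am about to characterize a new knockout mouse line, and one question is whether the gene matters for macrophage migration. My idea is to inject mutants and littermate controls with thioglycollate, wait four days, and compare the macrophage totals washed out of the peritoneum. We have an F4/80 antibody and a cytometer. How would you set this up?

Build in a second injection, because equal totals alone cannot show that migration is intact. HO-1+/− mice illustrate this: their day-4 totals resemble wild type while their macrophages perform worse in transwells. How widely that applies to other genes is an open question, so start with the same design and verify it in your own cells.

Give everyone 1 mL of 4% thioglycollate intraperitoneally. Four days on, assign mice within each genotype to intraperitoneal LPS, 1.25 µg in 250 µL, or to PBS. Wash out the cavity four hours later and count F4/80-positive cells. Ask whether the PBS-to-LPS reduction differs by genotype, using one interaction test. Two separate significance tests won't answer that.

Your verification is a transwell, even if every count agrees. Purify day-4 macrophages by adherence from mice that received no LPS. Add 100,000 live cells per 5 µm insert in serum-free medium plus 0.5% BSA, over wells with or without 10 ng/mL MCP-1. Count cells underneath at 18 hours. Order the inserts now and schedule both assays together.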